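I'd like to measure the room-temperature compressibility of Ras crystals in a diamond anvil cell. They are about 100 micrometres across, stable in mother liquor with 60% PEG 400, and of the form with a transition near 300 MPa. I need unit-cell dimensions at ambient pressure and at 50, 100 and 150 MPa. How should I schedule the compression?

With a crystal that can switch conformation, I first ask whether the run will make it switch. Driving straight through such a change destroys diffraction in Ras, probably because the molecules get out of step and leave a patchwork of conformers. That is why crystals bound for 500 MPa first spend a night near 200 MPa.

The damage requires approaching or crossing the transition, however, and your highest point is only halfway there, where volume still falls linearly. You need no overnight hold. Compress steadily to each point, let the pressure and lattice dimensions settle, and collect, all in one session. Then take the compressibility from the slope of relative volume against pressure.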